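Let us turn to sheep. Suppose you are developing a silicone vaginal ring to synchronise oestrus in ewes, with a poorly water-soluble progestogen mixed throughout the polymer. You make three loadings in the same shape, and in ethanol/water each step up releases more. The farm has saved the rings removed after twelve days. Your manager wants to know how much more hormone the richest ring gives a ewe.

Possibly none. A thin film of vaginal fluid can saturate even as tissue absorbs hormone, and beyond that point extra loading stays in the ring. Ethanol hides this limit. So try water, and be suspicious if the curves coincide.

We cannot assume this happens in sheep, so extract those saved rings and compare milligrams lost. Then, for each loading separately, divide the fitted ethanol/water rate constants by one plus gamma, keeping the amounts fixed, until predicted twelve-day release matches the loss. One gamma for all would erase any plateau.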